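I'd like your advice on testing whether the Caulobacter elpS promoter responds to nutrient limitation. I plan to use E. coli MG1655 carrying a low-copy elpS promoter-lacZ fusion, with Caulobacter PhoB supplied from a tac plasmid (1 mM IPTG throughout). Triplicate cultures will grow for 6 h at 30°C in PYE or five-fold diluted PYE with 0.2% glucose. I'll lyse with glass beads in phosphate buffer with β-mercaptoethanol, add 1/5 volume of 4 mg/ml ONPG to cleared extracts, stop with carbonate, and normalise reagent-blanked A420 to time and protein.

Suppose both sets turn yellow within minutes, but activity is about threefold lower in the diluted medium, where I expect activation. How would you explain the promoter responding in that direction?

Before explaining the direction, I'm wondering whose β-galactosidase this is. MG1655 has an intact lac operon, and 1 mM IPTG will fully induce it along with your PhoB. That alone would turn ONPG yellow within minutes and probably swamp a low-copy fusion, and a reagent blank won't subtract it. Glucose in the diluted medium lowers cAMP-CRP activation of lac, which could readily give a roughly threefold drop.

So you're most likely seeing catabolite repression of the host's lacZ, and can't infer anything about elpS. A promoterless-vector control should show much the same pattern. Repeat in a ΔlacZ host with glucose matched between media, or better, in Caulobacter with its own nutrient sensing.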